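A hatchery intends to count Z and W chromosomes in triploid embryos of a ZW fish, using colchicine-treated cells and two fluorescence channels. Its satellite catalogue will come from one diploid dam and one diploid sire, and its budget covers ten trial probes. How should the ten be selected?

The available numbers describe entire genomes, whereas the task concerns two particular chromosomes. Pooled figures are poor guides to a single contributor, because the others can drown its signal or supply one of their own, and pooling discards position.

A dam/sire abundance ratio would thus undervalue W blocks with many autosomal copies, and overlook families placed differently on Z and W. Its best scorer, however large the excess, might be an autosomal variant in the dam, which would be miscounted as W in her embryos.

Since the ratio misses useful probes, about five should be chosen independently of it, including the commonest tandem families and some at 0.1–0.25% of the genome. Up to five can go to families scoring at least 2 or under 0.75, or lacking reads in the sire. Abundant ones come first, but rare female-biased ones remain eligible as possible W-only markers. Before scoring triploids, test all ten on several diploids of each sex, including both parents, and keep those whose sites consistently identify Z or W.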